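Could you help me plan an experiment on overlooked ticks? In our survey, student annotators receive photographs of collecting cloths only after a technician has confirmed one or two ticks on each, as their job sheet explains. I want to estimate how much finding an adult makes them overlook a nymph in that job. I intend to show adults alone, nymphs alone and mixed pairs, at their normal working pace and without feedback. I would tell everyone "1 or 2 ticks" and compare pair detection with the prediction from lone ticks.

Your instruction is the right one, and the standard calculation will serve.

Trouble can arise when scores are compared between people given different expectations. In timed T-among-L tasks without empty displays or feedback, students promised a target find more lone ones than students told there may be none. This enlarges their measured deficit despite similar success on pairs.

Your annotators, however, already know at work that every photograph contains a tick. Any persistence that this knowledge produces belongs in your estimate. Suggesting that a cloth might be empty would model a different job.

Here is the plan.

1. Give everyone the job sheet's wording and the usual time allowance.
2. Mix the three kinds of photograph in random order.
3. For each annotator, multiply the lone-adult hit rate by the lone-nymph hit rate, then subtract the proportion of pairs with both found.
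4. Report the mean shortfall and its confidence interval, along with the three rates and the exact instruction.

You do not need a second wording group. Go ahead with "1 or 2 ticks".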